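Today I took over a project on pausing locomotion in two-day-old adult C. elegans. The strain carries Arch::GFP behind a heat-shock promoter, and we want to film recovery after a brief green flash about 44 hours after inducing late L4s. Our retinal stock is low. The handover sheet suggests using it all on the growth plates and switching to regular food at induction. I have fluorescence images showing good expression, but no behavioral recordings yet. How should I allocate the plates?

I should spend the retinal after induction, when there is Arch to bind it. Whatever the larvae eat beforehand will probably be inadequate some 6 hours after the switch, and Arch takes about twice that long to reach full strength. I would get almost no pauses to film. My images cannot reassure me, as brightness does not report loading.

So I will reserve plates of bacteria with 500 µM retinal for the first 24 hours after the heat shock, keeping them dark at 20°C. Then the worms can have regular food. Arch that has bound retinal stays functional for at least another day, and I need only 20 hours. I will not shorten the feeding without a pilot.

I will also save a plate for rescue. If fluorescent animals fail to pause, 3 hours on it should load their existing protein and show whether cofactor was lacking.

The timing evidence is slim, and responses decline by day three anyway, so I will film always-fed and never-fed worms at 44 hours too.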